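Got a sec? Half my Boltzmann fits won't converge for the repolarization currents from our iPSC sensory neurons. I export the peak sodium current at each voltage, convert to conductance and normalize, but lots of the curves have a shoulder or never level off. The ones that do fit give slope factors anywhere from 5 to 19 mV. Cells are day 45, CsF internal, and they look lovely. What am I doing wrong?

You're probably fitting a Boltzmann to something that isn't one. Assuming these are resurgent currents, measured at different voltages after a depolarizing step, each peak reflects competing unblock, deactivation and inactivation. The current-voltage relationship is usually bell-shaped, and dividing by driving force needn't make it sigmoidal. Without a plateau, the midpoint and slope are poorly constrained, so I wouldn't trust the converged fits either.

I'd skip the conductance conversion. Measure the peak after the fast tail, subtract the steady current at the end of the step, and divide by that cell's maximum transient current. Plot this against voltage and report the maximum, its voltage, time to peak and decay time constant. Your existing recordings may be enough. For new ones, try +30 mV for 20 ms, followed by 100 ms steps from +10 to −80 mV.

If the shoulder remains, the next suspect is mixed currents. Subtract traces recorded in 500 nM TTX to isolate the TTX-sensitive component. If that removes the shoulder, TTX-resistant sodium or calcium current was probably contributing.

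Poor voltage control is the other candidate, since lovely day 45 neurons usually have long neurites. Look through the raw activation traces for delayed onsets, notches or all-or-none jumps, and exclude those cells. Replating 24 to 48 hours before recording helps with space clamp. For series resistance error, aim for access below 5 MΩ with about 80% compensation, and lower bath sodium to around 50 mM if the resurgent current stays measurable.

If you actually mean tail currents at one fixed voltage, plot normalized amplitude against prepulse voltage, since the driving force is constant. Fast inactivation distorts those curves, though. For an activation midpoint, use ordinary depolarizing steps from −100 mV, calculate conductance with the measured reversal potential, and omit points within about 20 mV of reversal, where small errors can ruin the plateau.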